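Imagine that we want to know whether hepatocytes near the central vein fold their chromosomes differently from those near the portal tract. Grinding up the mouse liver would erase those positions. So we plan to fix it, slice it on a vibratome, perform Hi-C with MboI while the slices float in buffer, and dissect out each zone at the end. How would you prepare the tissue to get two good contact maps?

Cut your slices at 8–10 µm, from small blocks fixed in 1% paraformaldehyde for 4 h at 17°C and quenched with glycine. Don't hurry the fixation, because with less than three hours the liver is too soft to section well.

You will be tempted by 50 µm slices, which are easier to pick up. But past roughly 10 µm, MboI leaves this chromatin poorly digested, and Hi-C needs cut ends to join. Thin slices are also tougher than you might think. They survive the whole protocol, including the hour in 1.2% SDS at 65°C, and you need that entire hour for good digestion.

Could you justify a thick slice by showing a lovely micrococcal nuclease ladder? No, because that enzyme does well at 50 µm, exactly where MboI struggles. Why they differ is an open question, but the practical lesson is clear. Digest with the enzyme that will make your library, reverse the crosslinks, and compare that DNA with an undigested control.

For our two liver zones, then, we cut at 8–10 µm and trust the MboI gel.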